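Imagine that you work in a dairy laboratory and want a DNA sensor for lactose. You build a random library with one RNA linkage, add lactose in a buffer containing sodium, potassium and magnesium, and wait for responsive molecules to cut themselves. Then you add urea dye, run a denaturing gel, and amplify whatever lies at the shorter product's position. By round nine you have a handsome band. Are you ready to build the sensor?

Not yet, because what you have rewarded is arrival at a place in the gel. A strand can get there by losing a piece or by becoming compact. Give certain guanine-rich strands some cations and they fold, probably into quadruplexes, even in seven molar urea. You supplied those cations when you added dye directly to the reaction. Both kinds of strand get amplified, so both produce a growing band.

Here is how to handle every round. First, add twice as much EDTA as you have divalent metal, which also protects the RNA linkage during heating. Second, precipitate with ethanol and wash with seventy percent ethanol, because EDTA won't deal with sodium or potassium. Third, dissolve the DNA in seven molar urea with EDTA and no added salt. Don't count on swapping in lithium or ammonium, since they support folding too. Fourth, with your gel waiting, heat at ninety degrees Celsius for five minutes and load immediately.

Please underline "immediately." In a salty sample, these folds start returning within minutes of cooling, and within an hour most copies of a susceptible sequence may be folded. Some folds also withstand the temperature of a warm gel.

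Now, what about the band you already have? You can ask it three questions. Are there two pieces? Label each side of the cleavage site differently, and real cutting will separate the labels. Does it stay short? Elute it, heat it without salt, and rerun it at once with markers, and an intact strand will go back to full length. Does it need the RNA? Replace that nucleotide with DNA and repeat your old procedure. A band that persists cannot be RNA cleavage.

The evidence here is narrow, and we can't say how many selections suffer this way. Even conserved guanine runs are only a warning, since real catalysts can have them. So do the tests, and if folded strands have taken over, begin again from an early pool with the proper workup.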